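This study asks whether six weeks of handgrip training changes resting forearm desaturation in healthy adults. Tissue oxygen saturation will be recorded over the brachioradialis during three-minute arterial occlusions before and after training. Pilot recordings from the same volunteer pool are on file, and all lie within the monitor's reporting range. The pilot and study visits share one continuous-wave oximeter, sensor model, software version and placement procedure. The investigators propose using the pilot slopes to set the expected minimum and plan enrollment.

The pilot slopes will be used as proposed. Expected desaturation rates become unreliable when they are imported from a different instrument or derived from oxygen consumption, because the reading depends on the tissue sampled and the algorithm applied. Moving between continuous-wave and time-domain equipment can change the slope more than twofold. Here the reference recordings and study data come from one oximeter, with matching sensor, software and muscle, so no conversion or device comparison is needed.

The expected minimum will be the pilot baseline minus three times the pilot rate in points per minute, assuming a steady decline. Enrollment will follow a standard paired power calculation using pilot variability and a conservative assumption about the correlation between visits.

At each visit, staff will record fat thickness and confirm occlusion by loss of the finger pulse. Desaturation will be estimated by linear regression over the first 60 seconds. The primary result will be the mean within-person change in that slope, with a 95% confidence interval and a paired t test.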